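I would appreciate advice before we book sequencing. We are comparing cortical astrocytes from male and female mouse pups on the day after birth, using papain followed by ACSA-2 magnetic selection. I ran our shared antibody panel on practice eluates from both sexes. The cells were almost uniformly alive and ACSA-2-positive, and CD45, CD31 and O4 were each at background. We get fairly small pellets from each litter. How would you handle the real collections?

Most people would begin with straightforward ACSA-2 selection, and for your pups that is the right choice.

The time to do more is when oligodendrocyte-lineage cells accompany astrocytes off the column. In cortex or striatum from animals around four weeks old, they can account for about one cell in three. The remedy there is to hold them on a column with anti-O4 beads and select astrocytes from the unbound fraction. Your newborn cortex has yet to myelinate and, decisively, O4 is at background in eluates from both sexes. An added depletion would have almost nothing to catch and would shrink your pellets further.

Keep the cells in chilled PBS with 0.5% BSA and block Fc receptors for 10 minutes. Use 10 µL of ACSA-2 beads in a final 100 µL for 15 minutes, checking this against your datasheet. Wash, load an MS column, rinse three times with 500 µL and elute in 1 mL off the magnet. Repeat on a new column, set aside a sample for your panel, and lyse the rest promptly.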